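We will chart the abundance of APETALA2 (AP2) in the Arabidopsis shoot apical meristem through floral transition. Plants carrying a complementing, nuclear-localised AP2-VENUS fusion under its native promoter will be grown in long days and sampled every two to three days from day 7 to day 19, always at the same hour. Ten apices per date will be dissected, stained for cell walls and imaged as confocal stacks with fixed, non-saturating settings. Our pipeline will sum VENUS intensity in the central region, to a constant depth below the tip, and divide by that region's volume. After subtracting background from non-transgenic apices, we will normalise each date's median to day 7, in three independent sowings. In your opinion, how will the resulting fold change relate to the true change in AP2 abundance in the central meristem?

I start with what the detector counts: photons from mature VENUS, plus autofluorescence and any bleed-through from the wall stain. If there were no AP2-VENUS, I would see what the non-transgenic apices show, so subtracting their signal should bring the value close to zero, provided they are stained alike and matched for age. The central meristem has little chlorophyll, and real signal should be recognisably nuclear. Background would therefore matter mainly on dates when AP2 approaches the detection limit.

Next I wonder about shape, because the meristem enlarges and domes during transition. Could that create a change by itself? Summed intensity alone would rise with the volume sampled, but dividing by volume removes that effect. Light is also lost with depth, yet a constant depth below the tip keeps the optical paths broadly comparable, as long as dissection removes overlying primordia. To fake a twofold change, average collection efficiency would have to halve or double between dates. I would expect much smaller differences in this shallow, similarly prepared tissue.

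I also ask whether VENUS keeps pace with AP2. It is part of a functional fusion under the native promoter, so the two should largely be made and degraded together. Some newly made molecules will still be dark, but VENUS matures quickly relative to a sampling interval of days. A stable dark fraction cancels on normalising to day 7, and I see no particular reason for it to shift greatly.

I expect the fold change to track the true change in direction and approximately in size, most likely showing a decline through floral transition, since AP2 represses flowering. I would report it as relative AP2 per unit volume of central meristem, which is distinct from total AP2 in the growing apex, and treat values near background as less precise.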